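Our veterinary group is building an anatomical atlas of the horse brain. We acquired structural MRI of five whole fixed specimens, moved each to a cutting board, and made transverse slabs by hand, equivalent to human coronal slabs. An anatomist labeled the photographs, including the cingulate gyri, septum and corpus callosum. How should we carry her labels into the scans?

Give each hemisphere its own 3D MRI mask, and register every photograph once per mask. On the board, the fissure can spread or close, and one hemisphere can probably creep ahead of the other. A straight stroke then exposes different scan levels on the two sides. A single smooth sheet would compromise between them and misplace your medial labels.

Prepare grayscale photographs at the scan's resolution. Your cost is the summed Euclidean distance between modality independent neighborhood descriptors in the photograph and resampled MRI. These describe how much each pixel resembles its eight neighbors. Use a bounded optimizer that needs no gradients.

For each side, explore rigid poses across roughly 20 mm of depth and 30° around each axis, and refine the strongest candidates at increasing resolution. Follow with a 3D affine fit. Next, spread about 32 control points evenly and fit their in-plane movements, interpolating with Gaussian radial basis functions.

Finally, free all three directions at once. In-plane warping alone merely bends anatomy from the wrong level into shape. Depth displacement can reach 6 to 7 mm in human slabs, so start with that much room instead of a cautious 3 mm, and see whether any points press against the bound.

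Transfer the labels through T(x) = w(x)T_left(x) + (1 − w(x))T_right(x), which avoids a central seam. Try a weight that declines smoothly from one on the left to zero on the right, adjusting the transition until the callosum matches and nothing folds.

View the photographed gray-white border over the MRI at each stage, including the blend. A different gyral pattern suggests the wrong depth, and Jacobian changes far beyond 10% deserve inspection.

These settings come from human brains, the weighting is untested, and blending has been judged only by eye. Ask your anatomist for independent landmarks to measure the error in horses.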